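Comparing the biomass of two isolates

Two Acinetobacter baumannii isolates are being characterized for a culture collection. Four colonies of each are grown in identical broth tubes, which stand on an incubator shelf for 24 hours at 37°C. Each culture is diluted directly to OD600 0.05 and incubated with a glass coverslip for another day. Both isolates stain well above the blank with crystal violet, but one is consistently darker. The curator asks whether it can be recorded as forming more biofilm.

Equal starting density can mislead when starters have been shaken, because shaking lowers later biofilm yield on glass. It can leave signals weak or, if only one isolate was shaken, pass for a strain difference. Here every starter stood on a shelf for the same time, so that concern does not apply.

The ordinary analysis is appropriate. Subtract the blank, treat each independent culture as one replicate, and report the difference in means with a Welch confidence interval. If the interval excludes zero, record the darker isolate as producing more stained biomass under these conditions.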